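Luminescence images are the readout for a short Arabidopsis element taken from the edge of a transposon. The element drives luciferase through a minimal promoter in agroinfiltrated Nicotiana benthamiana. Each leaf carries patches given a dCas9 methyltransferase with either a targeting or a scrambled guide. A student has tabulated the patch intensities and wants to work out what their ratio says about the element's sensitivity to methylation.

For small changes, response ≈ sensitivity × methylation change. If the plant has already filled the available sites, adding methylation yields zero response at any sensitivity. So also remove it with dCas9-TET1, trying central and terminal guides singly.

Targeting/scrambled cancels leaf brightness, and dividing by dead TET1's corresponding ratio cancels binding. The remainder falls below one when methylation promotes activity and exceeds one when it represses.

Prior methylation remains an inference from little evidence, so measure baseline and edited levels by bisulfite sequencing. Given saturation, move methyltransferase tests into methylation-free budding yeast.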